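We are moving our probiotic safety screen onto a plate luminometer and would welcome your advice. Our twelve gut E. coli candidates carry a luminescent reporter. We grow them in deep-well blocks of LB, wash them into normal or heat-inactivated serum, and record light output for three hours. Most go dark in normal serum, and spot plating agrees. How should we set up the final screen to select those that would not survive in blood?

A serum-survival signal reflects how the cells were grown, whatever instrument records it. Strains that die after LB can multiply after minimal medium, and plating the same LB cultures cannot reveal that.

Add a matching block of M9 with 0.4% glucose, including controls. Wash both sets and assay immediately. Compare each well with its own starting signal, checking against colony counts for each medium because light also tracks metabolism. Select on each strain's highest survival in normal serum. Gut cells appear to resemble M9 cultures, but evidence is sparse, so test finalists uncultured from colonized mouse feces if possible.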